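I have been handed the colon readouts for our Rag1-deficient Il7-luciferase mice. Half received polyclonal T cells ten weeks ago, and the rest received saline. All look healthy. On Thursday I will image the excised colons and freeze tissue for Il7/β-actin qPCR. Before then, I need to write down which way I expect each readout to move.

I nearly wrote "both fall," but I expect less light and modestly higher Il7/β-actin. T cells consume surplus IL-7, reversing overgrowth of the epithelium that makes it. Fewer producers mean less light. That loss largely cancels in qPCR, because their β-actin disappears too. What remains is expression per cell, which should rise as consumption apparently relieves IL-7 receptor-dependent repression of Il7. Results differ between labs, so I will count producers, divide the light fold change by their fold change, and check that this moves with qPCR.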